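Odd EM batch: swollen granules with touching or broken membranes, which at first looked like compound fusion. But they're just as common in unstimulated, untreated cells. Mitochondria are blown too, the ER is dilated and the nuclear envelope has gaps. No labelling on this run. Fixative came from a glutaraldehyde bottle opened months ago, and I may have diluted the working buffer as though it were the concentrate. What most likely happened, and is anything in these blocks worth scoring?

Most likely the cells were fixed in badly hypotonic buffer. Swollen granules, blown mitochondria, dilated ER and a broken nuclear envelope together are typical of osmotic damage, and swelling pushes neighbouring granules together until they mimic compound fusion. Cells remain osmotically responsive early in aldehyde fixation, so the glutaraldehyde won't compensate for weak buffer. The old bottle may have contributed by fixing slowly, especially if stored warm, but it's my second suspect. Unhealthy cells or drying during a wash come third, and are unlikely if the cultures looked normal and the damage is uniform.

I wouldn't score these blocks for fusion, granule size, shape or membrane continuity. Even counts are unreliable once granules have burst or merged, and subtracting the unstimulated background won't help, because stimulated granules may be differently vulnerable. Keep a few images as an artefact reference.

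The quickest check is the osmolality of any leftover buffer, without fixative. Expect roughly 200 mOsm/kg for 0.1 M cacodylate, so a mistaken dilution will be obvious. Comparing its conductivity with correctly made buffer also works.

Next time, use 2% formaldehyde and 2% glutaraldehyde from fresh EM-grade ampoules in 0.1 M cacodylate, pH 7.4, final concentration. In the hood, add it at 37°C without letting the cells dry, fix for 30 to 60 minutes at room temperature, then rinse in the same buffer and post-fix in 1% osmium tetroxide with 1.5% potassium ferrocyanide for an hour on ice.

Process one unstimulated dish first, and check the mitochondria and nuclear envelope before committing the experiment. If they're still damaged, look at the cultures and washes. If only the granules look suspect, consider high-pressure freezing and freeze substitution, which also gives stronger evidence for real compound fusion.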